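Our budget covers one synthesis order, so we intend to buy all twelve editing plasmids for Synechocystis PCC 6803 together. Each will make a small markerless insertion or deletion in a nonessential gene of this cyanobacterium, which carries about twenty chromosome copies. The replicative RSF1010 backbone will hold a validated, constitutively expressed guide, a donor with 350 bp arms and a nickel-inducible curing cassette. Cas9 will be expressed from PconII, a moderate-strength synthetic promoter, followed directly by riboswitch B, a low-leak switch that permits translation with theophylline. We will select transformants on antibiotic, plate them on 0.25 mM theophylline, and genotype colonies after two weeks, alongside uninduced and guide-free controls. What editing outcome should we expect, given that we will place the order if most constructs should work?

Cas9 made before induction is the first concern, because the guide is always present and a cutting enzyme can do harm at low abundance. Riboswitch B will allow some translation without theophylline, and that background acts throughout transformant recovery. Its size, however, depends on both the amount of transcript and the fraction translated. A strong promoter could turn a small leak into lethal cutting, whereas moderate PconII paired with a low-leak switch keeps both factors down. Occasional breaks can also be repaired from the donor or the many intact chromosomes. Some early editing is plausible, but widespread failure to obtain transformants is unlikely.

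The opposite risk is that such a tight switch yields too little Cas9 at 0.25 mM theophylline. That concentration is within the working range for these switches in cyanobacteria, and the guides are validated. Neither fact establishes how much enzyme this particular cassette makes. With twenty chromosomes, intact sisters can keep repairing breaks back to wild type. Slow cutting might accumulate edits over two weeks, or it might leave colonies largely unchanged, and all twelve plasmids share that gamble.

Only experimental evidence distinguishes those outcomes, since the design alone cannot. In Synechocystis, PconII riboswitch cassettes generally edit inefficiently, with inadequate induced expression the likely cause. A stronger promoter and leader paired with the same tight switch usually give useful editing, although support extends to only a few loci.

Most constructs should not be expected to work well as specified. Before spending the single order, replace PconII with Ptrc plus its 5′ untranslated region and constant region, retaining riboswitch B and 0.25 mM theophylline. Because stronger transcription can raise leak, plate dilutions of the first transformants with and without inducer, looking for healthy uninduced growth and heavy induced killing with edited survivors. The redesign is clearly the better bet, though individual guides may still disappoint.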